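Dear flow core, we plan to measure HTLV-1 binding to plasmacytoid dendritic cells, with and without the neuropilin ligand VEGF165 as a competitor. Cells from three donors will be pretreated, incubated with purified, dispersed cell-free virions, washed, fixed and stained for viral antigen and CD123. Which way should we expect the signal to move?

With any soluble attachment blocker, we first ask what physical form the target takes. Particles packed into an adhesive surface layer are probably protected from competition, and a blocker with many binding sites may even help that layer stick. For HTLV-1 carried on intact cells, VEGF165 fails to reduce binding, and heparin can increase contacts and interferon without measurably affecting transmission.

Both sheltering and bridging require that layer to be present. Your virions are purified and dispersed, with no infected cells in the tube, so ordinary competition applies. This is the form of the virus whose binding VEGF165 reduces.

Expect weaker viral staining in the treated samples, though not necessarily down to background. Bring your usual no-virus and single-stain controls. We will gate on single CD123-positive cells and compare fluorescence with and without VEGF165 within each donor.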